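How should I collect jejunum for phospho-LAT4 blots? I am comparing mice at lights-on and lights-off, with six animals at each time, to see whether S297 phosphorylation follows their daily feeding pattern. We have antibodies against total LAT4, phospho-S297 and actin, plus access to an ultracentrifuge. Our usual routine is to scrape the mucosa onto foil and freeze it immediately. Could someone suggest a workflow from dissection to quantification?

Most people would keep your routine, because quick freezing seems best for phosphorylation. Unfortunately, it can leave too little intact LAT4 to blot, probably because scraping mixes ruptured cells with mucus and digestive enzymes. **Get the villi clean and off the tissue before you lyse them.** Daily phosphorylation differences survive the extra handling.

Stay at 0–4°C and use PBS without calcium or magnesium. Include protease and phosphatase inhibitors at collection and lysis, and preferably with the EDTA.

1. Slit the jejunum and lightly wipe off contents and mucus with a coverslip at 45°, keeping the mucosa attached.
2. Put 1–2 cm pieces into 20 mL PBS. Give them three 20 mL washes, shaking hard for 10 seconds each.
3. Rotate slowly in PBS with 2 mM EDTA for 30 minutes, then pour off the liquid.
4. Invert gently five times in 20 mL PBS and save the supernatant. Repeat in fresh PBS with 15 vigorous inversions. Check both fractions for villi and adjust the agitation if needed.
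5. Pellet at about 400 × g (around 1,500 rpm) for five minutes. Resuspend in PBS, spin at 1,000 rpm for three minutes and keep the pellet.
6. Sonicate twice for five seconds in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5.
7. Clear at 2,000 × g for 15 minutes, then spin the supernatant at about 100,000 × g for an hour.
8. Take up the membranes in 30 µL of that buffer, snap-freeze and keep at −80°C.
9. Load 15 µg after 20 minutes in reducing Laemmli buffer at room temperature. Report (phospho-LAT4/actin)/(total LAT4/actin).

Neither the loss from scraping nor any drift during isolation is well quantified, so try a spare mouse first. Look for a weakened full-length band and smaller fragments, ideally alongside knockout tissue. Don't count on staining as a fallback, because the established phospho-S297 antibody fails on cryosections.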